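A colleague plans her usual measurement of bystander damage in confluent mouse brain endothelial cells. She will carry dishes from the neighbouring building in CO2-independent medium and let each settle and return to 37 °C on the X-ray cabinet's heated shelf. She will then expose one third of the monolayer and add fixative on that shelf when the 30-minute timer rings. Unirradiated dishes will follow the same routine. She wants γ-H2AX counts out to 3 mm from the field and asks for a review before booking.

The walk between buildings deserves a look, because transport can distort this very measurement. When partly irradiated brain endothelial monolayers are moved between exposure and fixation, their 30-minute counts about 1.5–3 mm outside the field fall relative to those at the border. The damage then appears more confined than it does in undisturbed dishes.

Her walk, however, comes before the X-rays. At that point there is no radiation-induced signal to disturb, and she allows the cultures to settle and rewarm. Each dish then spends the whole response period on one shelf. The problem cannot arise, and she can follow her routine:

1. Bring the cultures over, keeping any that are waiting under suitable culture conditions.
2. Put a dish on the heated shelf, align the shield, and mark where the field border will fall.
3. Let the medium settle and the culture reach 37 °C.
4. Deliver the dose and start the timer.
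5. Leave the dish in place for 30 minutes, with the shelf maintaining temperature and the medium maintaining pH.
6. Add fixative there, allow the normal fixation time, and rinse into buffer.
7. Put the shams through the same steps with the beam off.
8. Take everything back to the laboratory and stain exposed dishes and shams together.
9. Count foci on coded images in preset distance bands, subtract the sham background, and plot the counts against distance from the border.

The return walk is harmless too, since fixation has ended signalling and preserved the marks. Neither journey calls for an extra comparison of carried and stationary dishes, and she can read the resulting profile in the ordinary way.

The plan is sound as written. She should book enough cabinet time to cover settling, exposure, the wait and fixation for each dish, and go ahead.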